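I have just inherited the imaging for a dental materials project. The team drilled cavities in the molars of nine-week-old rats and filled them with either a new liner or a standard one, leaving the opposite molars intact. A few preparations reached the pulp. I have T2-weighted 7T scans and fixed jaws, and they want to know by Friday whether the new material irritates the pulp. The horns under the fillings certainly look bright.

I need the intact molars first. Young rats' horns are bright even when healthy, so counting bright horns would condemn both liners.

I'll outline the normal bright territory, then step through each filled tooth looking for extension beyond it. With caries, inflammation broadens that territory without measurably lifting the peak, and the worst areas turn dark at exposures. I'll therefore flag dark patches as possibly severe.

These patterns may not carry over to drilled teeth, so I'll check them against sections. I need those anyway to detect mild irritation.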